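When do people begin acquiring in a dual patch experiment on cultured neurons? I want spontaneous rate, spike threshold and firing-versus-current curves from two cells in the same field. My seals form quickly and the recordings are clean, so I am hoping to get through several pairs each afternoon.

Most people begin once the seal and input resistance look stable, but neither shows that excitability is back to normal. The mechanical disturbance of patching sends calcium spreading through surrounding neurons. Those that respond fire more readily for several minutes with no change in input resistance, even if your pipette contains only bath solution.

Budget a 10-minute pause after the most recent seal, with 5 as the minimum, and begin it again after any new attempt. Only then measure either neuron, taking spontaneous activity before current steps. Cell-attached recording needs the pause too.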